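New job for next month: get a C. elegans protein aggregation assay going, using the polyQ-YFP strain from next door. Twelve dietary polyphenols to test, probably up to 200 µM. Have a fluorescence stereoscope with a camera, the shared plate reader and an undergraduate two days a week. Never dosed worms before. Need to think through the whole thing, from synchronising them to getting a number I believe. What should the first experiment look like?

I'll leave the polyphenols out of the first experiment and establish that I can count aggregates reproducibly. First I need to ask next door which strain it is. Muscle Q35 is ideal because puncta accumulate during early adulthood, whereas Q40 aggregates earlier and needs scoring in larvae or young adults. The stereoscope is my readout, since the plate reader cannot distinguish diffuse from aggregated YFP.

I'll bleach well-fed gravid adults, hatch the eggs overnight in M9, and grow the L1s on OP50 at 20 °C. At L4, about two days later, I'll move 40 worms to each of three plates per condition, comparing untreated with 0.2% DMSO. Transferring adults daily removes progeny. FUdR at about 50 µM would save labour, but can alter proteostasis, so I'd confirm any hits without it.

On adult days 1, 3 and 5, I'll immobilise ten worms per plate in levamisole and photograph them at fixed, unsaturated settings. The undergraduate and I will independently count coded images, aiming to agree within about 10%. The day when counts are roughly halfway up becomes my endpoint. If puncta blur together, I'll borrow a compound microscope.

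Next comes a dosing pilot with two compounds at 50, 100 and 200 µM, mixed into cooled agar with DMSO held constant. Polyphenols oxidise and bacteria metabolise them, so I'll use fresh plates kept dark and killed OP50 from L4, including for controls, and check for precipitate. Liquid culture is the alternative if compound is scarce. I'll also ask next door for a treatment that reliably lowers counts, as a positive control.

Then I can screen all twelve in batches at the highest tolerated dose, each batch with its own vehicle plates. I'll record body length, because stunted or underfed worms can mimic protection. Flavonol aglycones such as fisetin or galangin can fluoresce in cultured cells even after washing. That may not carry over to worms, but if any are on my list, I'll photograph dosed wild-type worms at the same settings to check for glow that could pass for YFP. I'll believe a hit when it holds across three independent synchronisations, analysed with the run as the replicate, shows a dose response and improves thrashing without simply lowering YFP expression.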